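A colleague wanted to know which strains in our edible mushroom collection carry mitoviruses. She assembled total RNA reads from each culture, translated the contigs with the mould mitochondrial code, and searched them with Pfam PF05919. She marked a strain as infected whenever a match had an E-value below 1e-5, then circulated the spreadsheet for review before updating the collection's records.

Most reviewers would first suggest a smaller E-value. That is unreliable here, because PF05919's source alignment has contained reverse transcriptase relatives, so mitochondrial group II intron proteins can match strongly. She should build a tree from that alignment and use characterized members to locate the viral polymerase and reverse transcriptase groups. If both are present, she should make a profile of each and rescore her matches. Only proteins scoring clearly higher against the viral polymerase profile should proceed to validation. Strains supported only by near ties should be recorded as undetermined.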